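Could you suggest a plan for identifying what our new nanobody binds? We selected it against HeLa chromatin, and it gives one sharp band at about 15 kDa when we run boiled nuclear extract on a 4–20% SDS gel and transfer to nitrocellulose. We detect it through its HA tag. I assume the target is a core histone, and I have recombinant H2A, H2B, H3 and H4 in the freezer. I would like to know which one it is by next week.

Put H2A plus H2B in one lane and H3 plus H4 in another on your very first gel, beside the four individual proteins. Your sharp band could require two histones. Partners that overlap in the gel can probably reassociate on the membrane as SDS washes out, so a dimer-specific nanobody may detect extract yet miss every histone loaded alone.

1. Use 15 wells. Load ladder in lane 1, extract in 2, and H2A, H3, H2B and H4 in 3–6, an order that stops spillover from uniting partners. Put H2A–H2B in 8, H3–H4 in 9 and all four in 10. Repeat ladder, extract and all four in 13–15. Fill spare wells with sample buffer.

2. Use assembled complexes if you can get them, or mix equimolar amounts. Start at 0.5–1 µg per histone, identical alone and mixed, and adjust to match the histone staining in your reactive extract.

3. Keep your 4–20% gel and transfer settings, because sharper separation could pull partners apart.

4. Stain with Ponceau and cut through lane 13. Give lanes 1–12 the nanobody, and give the other piece only your HA detection reagents.

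5. If a lone histone reacts, it is sufficient. If a pair reacts while its members stay blank, binding depends on the partner. If only lane 10 reacts among the purified samples, drop each histone in turn.

6. Confirm a pair by overlay. Blot each member separately, incubate duplicate strips with soluble partner or buffer, wash and probe. Only strips given the partner should react.

7. Run an ELISA on single histones, dimers, tetramers and nucleosomes, coating dilutions from 10 µg/mL. Include an irrelevant nanobody, and verify coating with conventional histone antibodies.

Pursue modifications, variants or other proteins if the complexes also fail. This behavior is known from just one nanobody, so let these controls decide whether yours shares it. They will not show whether it touches both subunits.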